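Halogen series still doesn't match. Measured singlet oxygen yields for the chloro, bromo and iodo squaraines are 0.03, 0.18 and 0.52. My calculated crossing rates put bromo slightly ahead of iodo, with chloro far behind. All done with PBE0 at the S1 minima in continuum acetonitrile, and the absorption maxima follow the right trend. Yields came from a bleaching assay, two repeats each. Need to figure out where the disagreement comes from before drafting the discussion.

I suspect the calculation first, particularly the iodine spin-orbit coupling. If competing decay and oxygen transfer are similar across the series, my yields imply that iodo crosses about five times faster than bromo. The absorption trend tests neither couplings nor triplet energies.

- I'll compare the coupling matrix elements first. Iodo should be roughly two to three times bromo for comparable states. If it isn't, I may have used a core potential without a matching spin-orbit operator, and I'll redo the series with all-electron ZORA or X2C.
- If the couplings look sensible, the gaps come next, since 0.1 to 0.2 eV can reverse the order. I'll shift them by that much, include T2 and T3, and benchmark with SCS-ADC(2) if the ranking flips.
- If all the couplings are tiny, symmetry at the S1 minima may be suppressing them, so I need Herzberg-Teller terms. With iodine directly on the π system, bending can borrow coupling from high iodine lone-pair (n,π*) and C–I σ* states, though peripheral iodines may contribute less. If those terms dominate, I'll benchmark these states too, since PBE0 may put them too low.
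- Yields also depend on competing decay. Dividing each by its measured fluorescence lifetime gives an approximate crossing rate, which is the fairer comparison.

Assay scatter is unlikely to explain a threefold difference, but I'll run a third repeat with matched absorbances and check that the iodo dye survives irradiation.

If the inversion survives all that, transient absorption can test it directly. Meanwhile, I'll draft around the measured trend and say that the calculations don't yet resolve bromo from iodo.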